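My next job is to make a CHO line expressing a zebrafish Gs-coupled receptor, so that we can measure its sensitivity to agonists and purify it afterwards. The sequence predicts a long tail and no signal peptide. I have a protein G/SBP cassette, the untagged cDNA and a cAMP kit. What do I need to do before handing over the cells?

One saturating dose could make me approve a receptor that has lost potency. Human A2A in stable HEK293 lines keeps tight antagonist binding and a comparable cAMP maximum with this cassette on its tail, yet needs about 20 to 30 times more agonist than when tagged N-terminally. My fish receptor in CHO cells may differ. I will try the N-terminus first and compare full curves with untagged receptor at similar surface expression. I will hand over the line only if any rightward shift stays within repeat and clone variation.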